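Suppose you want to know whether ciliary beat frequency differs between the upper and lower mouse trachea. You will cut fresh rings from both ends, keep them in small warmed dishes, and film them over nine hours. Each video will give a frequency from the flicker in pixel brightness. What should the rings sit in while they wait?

Each reading reflects the tissue, its bath and the time since dissection. Start with warm saline, where beating stops within six hours. Adding potassium keeps cells beating, but they slow by six hours. Adding glucose prevents that slowing and, on preliminary evidence, matches complete medium for twelve hours, leaving no need for serum. Time still matters, because frequency then climbs by roughly a third, so paired rings must be filmed together. It follows that you should dissect and hold in 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, static at 37.5 °C, and compare time-matched rings from each mouse.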